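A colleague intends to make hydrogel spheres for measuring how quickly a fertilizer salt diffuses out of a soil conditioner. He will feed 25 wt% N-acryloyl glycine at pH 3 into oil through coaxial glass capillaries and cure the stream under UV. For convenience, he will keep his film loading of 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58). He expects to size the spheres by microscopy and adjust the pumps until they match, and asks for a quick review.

He should lower the powder to 0.001 wt% and only then adjust the pumps. Although 0.1 wt% performs well in films, it gives these spheres a diameter coefficient of variation greater than 50%. Diffusion time scales with the square of the radius, so such a batch would blend very fast and very slow release into one curve. The leading explanation for the spread is that Brij 58 encourages jetting, but the cause has not been pinned down.

The smaller amount is enough to cure the spheres, with conversion passing 90% after some 20 minutes of in-line UV. It is easiest to dose by making a 0.1 wt% dispersion and using it as one part in a hundred of the final mixture by mass.

Flow still deserves attention. An aqueous rate of 60 µL/h with oil at 2400–3600 µL/h gives about 5% variation, whereas oil at 4800 µL/h roughly triples that.

The plan can proceed at 0.001 wt%, with longer irradiation written in as the first response to poorly cured spheres.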